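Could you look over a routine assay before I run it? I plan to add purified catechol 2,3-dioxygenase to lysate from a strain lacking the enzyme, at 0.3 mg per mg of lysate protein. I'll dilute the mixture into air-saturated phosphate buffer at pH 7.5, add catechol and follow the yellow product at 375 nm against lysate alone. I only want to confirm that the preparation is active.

You are putting a lot of enzyme into a fixed amount of extract, so I first asked what the extract has to provide. When many molecules depend on a few helpers, adding more can leave most of them without a complete set. With isoprene monooxygenase, which gets three partner proteins from the lysate, a ratio like yours can make good enzyme look dead, probably because the surplus ties those partners up.

That requires the enzyme to need partners, however, and yours works alone. It cleaves catechol using its own iron and dissolved oxygen, with no reductase, ferredoxin or coupling protein in the catalytic cycle. There is no helper for its molecules to compete over. Keep your dose and run the assay as written.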